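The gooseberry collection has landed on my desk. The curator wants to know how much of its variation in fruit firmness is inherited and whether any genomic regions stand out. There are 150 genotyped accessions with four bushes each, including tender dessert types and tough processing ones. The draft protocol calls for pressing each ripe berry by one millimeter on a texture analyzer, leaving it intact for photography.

What would a low heritability from that protocol tell me? It might only mean that whole-berry compression mixes skin, pulp, diameter and water status. I could wrongly report that there is little to breed for. Trained people rating the tissues separately can recover much more genetic signal in strawberry, although support is thin even there and the mechanism is unproven. For gooseberry I have to test it.

After the analyzer and camera, and still on picking day, each berry will get two ratings from 1 to 9. We'll practice together until we share a rubbing technique for skin strength and a squeezing technique for flesh firmness. I'll model the ratings separately, allowing for who scored and when we picked.

For both ratings and the analyzer, I'll calculate H² = Vg/(Vg + Ve/4), using genotypic variance, residual variance and our four replicates. I'll also train genomic predictions on 80% of accessions and check them against the rest, repeating about 100 times. Unless the analyzer holds its own on both, the two ratings lead my report and the association scan.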